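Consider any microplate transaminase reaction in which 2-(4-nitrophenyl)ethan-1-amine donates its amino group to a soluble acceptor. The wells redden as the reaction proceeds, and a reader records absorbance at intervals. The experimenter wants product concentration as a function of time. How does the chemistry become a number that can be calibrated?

Turnover produces a red precipitate, so the reading depends on where that solid lies. Shaking the plate inverted deposits it on the clear adhesive seal as a transparent layer, although gelling samples can withhold some. Absorbance at 440 nm is about linear over 0.1–1.0 mM product, so fully reacted pyruvate standards, handled identically, supply the conversion. Since the signal accumulates on the seal, resuspending and resealing would discard it. Therefore, shake film side down, turn the plate upright for each measurement, and always read through the same film.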